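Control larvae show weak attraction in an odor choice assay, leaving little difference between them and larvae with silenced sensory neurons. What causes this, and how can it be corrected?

Most often the odor dose is off or the larvae are too old, so controls have little attraction to lose. Run wild type beside your controls: if both are weak, fix the assay, and if only controls are, suspect genotype.

1. Dose: test fresh tenfold dilutions and choose the lowest giving an index around 0.5 to 0.7.
2. Larvae: use feeding third instars from uncrowded vials, rinsed free of food.
3. Conditions: test 20 to 30 larvae for five minutes on level, covered agar in darkness, alternating odor sides.
4. Genotype: background can weaken responses, and expressing inactive TNT sometimes leaves controls partway between normal and silenced. Compare driver-only and effector-only larvae, check crawling, and backcross or replace a weak line. If only larvae expressing inactive TNT are weak, take normal attraction from those expressing neither toxin and report all groups.

If attraction stays poor, validate the setup with ethyl acetate before testing more silenced larvae.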